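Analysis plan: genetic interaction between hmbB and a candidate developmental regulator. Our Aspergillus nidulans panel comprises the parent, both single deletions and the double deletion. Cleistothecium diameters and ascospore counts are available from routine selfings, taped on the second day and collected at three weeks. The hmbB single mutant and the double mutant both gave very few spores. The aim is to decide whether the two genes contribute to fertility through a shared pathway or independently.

Each count arises from a genotype developing under a particular air supply, sampled at one place and age. Wild type fruits with or without sealing. Strains lacking hmbB apparently need intermediate oxygen restriction: taped and ordinary unsealed plates give dwarf, nearly barren bodies, whereas deep unsealed plates allow a few of normal size. Our two low counts could therefore reflect a floor imposed by the plates and falsely suggest epistasis. We will collect new data as follows.

1. Confirm that all four strains share a veA allele.
2. Pour 40–45 mL per 9 cm dish, using complete medium and, if possible, minimal medium too. Leave these dishes unsealed throughout.
3. Add taped and ordinary-depth unsealed sets for every genotype, since the new mutants may have different requirements.
4. Inoculate so that colonies keep free edges. Incubate at 37 °C in complete darkness, without airtight containers, and monitor drying.
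5. Harvest independent plates at two, four and six weeks. Abundant hmbB mutant spores take four to six weeks to build up, but almost none remain alive by six. The main analysis will use week four.
6. Search the perimeter for normal-sized bodies. Record their frequency and score them apart from miniatures.
7. Clean, measure and individually crush at least ten per sample. Count ascospores under the microscope, excluding reddish granular debris.
8. Plate 100,000 or more mutant spores, pooling as needed. Percentage viability is 100 × colonies / ascospores plated.
9. Check that the parent gives bodies of about 180–300 µm, holding 100,000 to a million spores, roughly a third viable.

We will test the interaction on log yield within each condition, treating plates as replicates, and draw no pathway conclusion where both mutants are nearly barren. Every estimate will state agar volume, closure, age and position. The depth recommendation rests on little evidence and oxygen's role is inferred, so our comparison plates will also serve to verify it.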